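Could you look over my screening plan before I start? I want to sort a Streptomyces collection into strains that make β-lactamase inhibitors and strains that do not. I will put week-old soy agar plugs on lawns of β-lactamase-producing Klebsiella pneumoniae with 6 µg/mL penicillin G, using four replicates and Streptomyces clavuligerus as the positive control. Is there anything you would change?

Test every strain at 0, 6 and 60 µg/mL, using 0, 10 or 100 µL of 60 mg/mL penicillin G per 100 mL of agar. Your single dose can miss weak inhibition, and neither replicates nor a strong control will expose that. The upper dose is provisional, so verify confluent growth and reduce it if the lawn thins. Penicillin-dependent zones identify candidates, with those appearing only at 60 suggesting weaker activity. Zones without penicillin indicate antibiotics. Reserve "not detected" for strains blank on all three plates, and state your conditions.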